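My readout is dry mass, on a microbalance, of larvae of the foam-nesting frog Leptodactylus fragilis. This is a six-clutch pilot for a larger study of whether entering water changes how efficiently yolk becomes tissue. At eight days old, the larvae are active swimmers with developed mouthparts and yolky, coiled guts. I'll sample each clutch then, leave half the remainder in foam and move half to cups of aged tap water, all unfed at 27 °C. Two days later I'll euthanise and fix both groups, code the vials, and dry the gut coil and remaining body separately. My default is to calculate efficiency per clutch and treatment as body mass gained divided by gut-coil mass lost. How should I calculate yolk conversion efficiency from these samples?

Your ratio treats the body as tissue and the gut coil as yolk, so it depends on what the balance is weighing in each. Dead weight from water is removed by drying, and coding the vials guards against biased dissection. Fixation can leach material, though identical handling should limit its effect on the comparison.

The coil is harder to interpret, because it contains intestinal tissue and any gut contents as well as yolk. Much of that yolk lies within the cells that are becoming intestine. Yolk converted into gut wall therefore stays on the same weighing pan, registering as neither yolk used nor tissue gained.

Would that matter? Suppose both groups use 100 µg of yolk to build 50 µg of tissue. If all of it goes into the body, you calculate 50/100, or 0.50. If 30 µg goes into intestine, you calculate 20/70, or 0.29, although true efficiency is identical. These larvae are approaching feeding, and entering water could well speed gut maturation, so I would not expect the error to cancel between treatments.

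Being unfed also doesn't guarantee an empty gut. What could an active larva swallow in its cup? Aged tap water is not sterile, and two warm days allow microbes to multiply on surfaces and shed material. Undigested matter would make the coil heavier and shrink your denominator, while assimilated matter would enlarge your numerator. Subtracting gut contents would fix only the first error, and both favour the water treatment.

Whether intake is appreciable is beyond what I can infer from the setup. The experimental evidence, though limited, is that these larvae can fill their guts with brown material and pass feces within two days in water that looks clean, while those in foam keep their yolk. What they swallow, and how much it nourishes them, remains uncertain.

Make gut inspection the first step of each dissection, comparing both groups for yolk, foreign contents and feces while the vials are still coded. Add collections before the two-day endpoint so that you can see when foreign material first appears. Only samples preceding it can support an estimate of tissue gained per unit of yolk lost, and the coil's own tissue makes even that approximate. For the rest, present body growth by clutch and treatment, stating that yolk and incidental feeding cannot be separated.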